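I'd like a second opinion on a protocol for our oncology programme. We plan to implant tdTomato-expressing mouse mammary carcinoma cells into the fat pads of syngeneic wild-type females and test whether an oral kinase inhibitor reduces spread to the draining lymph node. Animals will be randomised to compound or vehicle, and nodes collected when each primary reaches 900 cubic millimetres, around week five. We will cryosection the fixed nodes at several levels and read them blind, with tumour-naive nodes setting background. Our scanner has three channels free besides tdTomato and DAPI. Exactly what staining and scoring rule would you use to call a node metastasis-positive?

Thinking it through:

The tempting rule is tdTomato above background, so I first ask what else could be red in these nodes. Autofluorescence is covered by your naive controls. But a large primary drains debris and vesicles for weeks, and nodal macrophages and dendritic cells take these up. Because tdTomato is fairly resistant to degradation, host cells can carry real signal around a real nucleus. Naive nodes cannot control for that, and a drug that alters tumour death or drainage could change it without changing metastasis. I think this is a substantial risk.

The opposite error is also plausible, since immunocompetent hosts can select for cells that have lost the reporter. Both problems call for an independent identity marker. Size-matched collection and blinding are sound, but address neither.

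Cytokeratin is the natural choice, although some nodal reticular cells express keratins 8 and 18, so morphology and clustering must count too. CD45 would exclude leukocytes, and CD68 would expose macrophages whose CD45 is weak.

I would therefore use your three channels for pan-cytokeratin, CD45 and CD68, reading tdTomato directly. Call a node positive if any level contains at least one cluster of three or more touching cells with intact, atypical nuclei and cytoplasmic keratin above the naive threshold, each lacking its own CD45 rim and CD68 staining. Three is a practical cutoff to fix before unblinding. Record tdTomato as supporting evidence without requiring it. Report qualifying single cells and pairs separately as isolated tumour cells, and never count red signal alone. Section every node throughout at the same spacing, say 100 micrometres.

Before scoring, confirm on your primary tumours that the keratin antibody labels the cells, including at the invasive edge, because mesenchymal-like lines can stain weakly.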